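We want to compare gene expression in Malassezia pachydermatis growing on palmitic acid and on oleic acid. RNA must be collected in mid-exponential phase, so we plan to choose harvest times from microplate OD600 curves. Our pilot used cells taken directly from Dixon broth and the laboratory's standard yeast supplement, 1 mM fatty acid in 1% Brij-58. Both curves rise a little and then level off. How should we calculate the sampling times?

Repeat the curves with lipid-starved cells in 1% Tergitol NP-40 before choosing any harvest time. The reason follows from what builds the signal:

OD increase = growth on carried-over lipid + growth on supplied acid.

In Brij-58, expect the second term to be zero. Although that carrier serves Saccharomyces synthase mutants, starved Malassezia grows on neither acid in it. Your rise may therefore be entirely carry-over, and you could end up sequencing two starving cultures.

To remove the first term, shake about 5 million cells per ml in minimal medium without lipid or detergent for three days at 33°C. To restore the second, dilute those cells and a warm stock of 10 mM acid in 10% Tergitol tenfold into minimal medium. Nonidet P-40 is a different product. Read hourly for 72 hours and subtract matching cell-free blanks. Cells given only Tergitol should not grow.

Harvest midway along the straight, rising part of ln(corrected OD) against time. The Brij failure is less well documented in this species, so include both carriers, with and without palmitic acid, to confirm it.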